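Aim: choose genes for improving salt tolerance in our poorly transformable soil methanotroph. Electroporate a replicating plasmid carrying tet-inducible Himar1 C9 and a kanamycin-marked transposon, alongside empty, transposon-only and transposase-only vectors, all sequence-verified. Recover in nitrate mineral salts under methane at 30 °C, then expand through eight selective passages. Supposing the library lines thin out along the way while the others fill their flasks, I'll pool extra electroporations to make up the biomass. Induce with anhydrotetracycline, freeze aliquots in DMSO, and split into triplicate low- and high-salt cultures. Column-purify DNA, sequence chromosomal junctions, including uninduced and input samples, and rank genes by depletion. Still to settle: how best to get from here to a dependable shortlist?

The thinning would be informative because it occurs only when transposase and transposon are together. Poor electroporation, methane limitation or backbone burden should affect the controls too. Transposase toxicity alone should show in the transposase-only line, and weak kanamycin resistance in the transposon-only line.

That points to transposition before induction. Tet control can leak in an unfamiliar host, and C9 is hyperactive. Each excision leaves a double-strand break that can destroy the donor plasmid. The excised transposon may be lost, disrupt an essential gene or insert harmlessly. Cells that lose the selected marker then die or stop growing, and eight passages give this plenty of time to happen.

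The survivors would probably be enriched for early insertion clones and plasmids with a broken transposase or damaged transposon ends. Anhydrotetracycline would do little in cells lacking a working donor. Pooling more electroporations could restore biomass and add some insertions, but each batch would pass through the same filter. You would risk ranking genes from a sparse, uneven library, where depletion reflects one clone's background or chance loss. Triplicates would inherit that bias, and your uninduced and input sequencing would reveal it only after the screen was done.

Could you simply induce sooner? A poorly transformable host gives few founders, which need many generations to reach library scale, and the leak would act throughout. The construct itself needs to be quieter. A weaker enzyme gives fewer insertions per cell, but you can offset that by inducing more cells, provided the donor survives.

Growth alone cannot prove premature transposition, but if the lines thin out I would rebuild instead of pooling. Revert one of C9's two hyperactive substitutions, leaving E137K alone, and add a theophylline riboswitch behind the tet promoter to limit translation of leaked transcripts. Confirm that the new lines keep pace with the empty vector through all eight passages, then induce a large culture with both inducers. Run your salt comparison once the junctions show a diverse input with little uninduced background.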